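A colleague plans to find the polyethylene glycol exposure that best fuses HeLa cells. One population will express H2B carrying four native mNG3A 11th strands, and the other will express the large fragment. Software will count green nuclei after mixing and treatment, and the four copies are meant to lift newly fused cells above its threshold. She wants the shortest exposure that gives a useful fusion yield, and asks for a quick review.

Redesign the repeats before testing exposures. Cut Asp-Met-Met from the end of each strand and substitute one or two aspartates, trying both endings with phenylalanine or tyrosine at position 12. Her present H2B array will outshine a single strand by only about a third in HeLa, so faint fusions could go uncounted and push her toward needlessly long treatments. She should express the four-copy variants and the native array in parallel with the large fragment, dividing each signal by a co-expressed reference. Run the exposure series with the brightest improved array that stays free of aggregates.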